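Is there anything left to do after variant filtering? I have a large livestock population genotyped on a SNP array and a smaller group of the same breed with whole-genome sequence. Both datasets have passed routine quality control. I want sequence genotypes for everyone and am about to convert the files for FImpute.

Arrays sample sites that are easy to assay, whereas sequencing calls variants almost everywhere. Duplicated, misassembled or highly polymorphic regions can therefore end up with many variants and hardly any markers, even after filtering. Just one can make FImpute abandon a chromosome.

Before converting, count both per megabase and mark windows showing that imbalance against the chromosome's medians. Should a chromosome fail, drop its most extreme block from reference, targets and map, renumber, and retry, reporting the interval as untested. Keep the others marked, because they may be inaccurate even when the job finishes.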